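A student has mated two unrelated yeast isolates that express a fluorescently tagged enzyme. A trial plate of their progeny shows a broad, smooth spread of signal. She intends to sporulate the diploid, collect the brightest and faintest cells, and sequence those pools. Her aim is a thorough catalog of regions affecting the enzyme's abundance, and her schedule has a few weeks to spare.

**1. What would her plan overlook?**

It would miss many neighboring alleles that push abundance in opposite directions. A locus of effect a, beside one of effect b, appears as a + b(1 − 2R), where R is the recombinant fraction. With b = −a and R = 0.05, only a tenth of its effect shows.

**2. How should she use the spare weeks?**

She should add two meioses, which nearly doubles that visible effect and improves resolution. Each time, she isolates spores, mates them randomly in large numbers without selection, and sporulates the diploids. From over a million haploids of one mating type, she then sorts about 100,000 per 5% tail of size-corrected signal. Re-sorting comes second, because it mostly amplifies what recombination has already uncovered.

**3. How can she tell whether it helped?**

The benefit has been inconsistent between labs, so she should also map saved first-meiosis progeny. For each population, she sequences controls before and after a fluorescence-blind sort, estimates the false discovery rate as control peaks divided by experimental peaks, and compares locus counts at matching rates.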